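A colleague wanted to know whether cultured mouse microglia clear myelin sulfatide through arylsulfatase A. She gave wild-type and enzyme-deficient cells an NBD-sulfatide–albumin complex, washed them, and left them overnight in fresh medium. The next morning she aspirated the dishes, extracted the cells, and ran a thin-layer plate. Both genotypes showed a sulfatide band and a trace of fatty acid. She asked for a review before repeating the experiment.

The fluorescent products of NBD-sulfatide are largely exported, so most of her evidence for turnover went into the aspirator. She needs to analyze the overnight medium.

She may also be loading too little substrate. Sulfatide, like DNA, is anionic and can be carried by the cationic reagent FuGENE HD. Uptake is about three to four times that with albumin in deficient astrocytoma cells. Microglia can be loaded this way too, although their gain is unknown.

The repeat should run as follows.

1. For each subconfluent 35 mm dish, dissolve 5 nmol of dried NBD-sulfatide in 1.5 µL methanol. Mix with 1.5 µL FuGENE HD and add to medium lacking phenol red.
2. Load for 6 hours at 37 °C, wash, and chase for 18 hours in fresh medium.
3. Collect that medium and pass it through a conditioned C18 column. Wash with 4 mM hydrochloric acid, elute with chloroform/methanol (1:1), and dry.
4. Redissolve the lipids and develop the plate in chloroform/methanol/acetic acid (190:9:1), including NBD-labeled sulfatide, galactosylceramide and fatty acid standards.
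5. Scan at about 473 nm excitation and 537 nm emission.

Before committing many cultures, she should pilot this beside albumin, comparing viability and cell-associated NBD-sulfatide per milligram of protein. The pilot should also settle complexing time, serum content and reagent ratio, for which no optimum is established. Extracts include lipid stuck to the surface, so she should look for labeled perinuclear vesicles under the microscope, bearing in mind that label can also reach the Golgi.

Finally, fatty acid alone cannot answer her question. Deficient microglia release it too, apparently by direct deacylation. To attribute breakdown to arylsulfatase A, she should look for galactosylceramide that appears with wild-type cells and is missing with deficient ones.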